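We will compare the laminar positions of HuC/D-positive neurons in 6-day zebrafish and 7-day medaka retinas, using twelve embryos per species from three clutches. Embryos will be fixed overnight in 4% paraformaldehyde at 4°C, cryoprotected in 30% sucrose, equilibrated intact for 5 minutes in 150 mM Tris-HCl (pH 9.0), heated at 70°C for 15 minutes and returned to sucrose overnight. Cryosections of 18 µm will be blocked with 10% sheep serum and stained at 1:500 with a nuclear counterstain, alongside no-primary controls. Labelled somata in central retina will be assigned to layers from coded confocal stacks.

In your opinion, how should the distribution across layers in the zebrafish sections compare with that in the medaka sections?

Let's first place the cells we expect to label. In the teleost retina, HuC/D mainly marks ganglion cells and amacrine cells. That puts labelled somata in the ganglion cell layer, including displaced amacrines, and in the inner part of the inner nuclear layer, with the inner plexiform layer between them.

Could the hot alkaline buffer rearrange that picture? To change our layer assignments, it would have to tear the retina or collapse the plexiform layer enough to merge the two bands. We are heating tissue that has been crosslinked overnight, for only 15 minutes at 70°C, which is mild for antigen retrieval. The embryos are also intact, so there are no sections to lift off slides, and they return to sucrose before freezing. Slight shrinkage or swelling might change thicknesses, but it would not move somata into another layer. The nuclear counterstain also lets us assign each cell against its own section's landmarks.

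We might also worry that the ages are not developmentally equivalent, since medaka develop more slowly. That would matter if the medaka retina were still forming its layers. At usual rearing temperatures, though, a 7-day medaka is approaching hatching and its central retina is laminated, as is that of a 6-day zebrafish. By scoring centrally we avoid the immature cells at the growing margin.

We should therefore expect essentially the same laminar pattern in both species: one strong band of HuC/D-positive somata in the ganglion cell layer and a second in the inner, amacrine portion of the inner nuclear layer. The plexiform layers should contain few labelled somata, and the outer nuclear layer should be essentially negative. Absolute counts and the exact split between the two bands may differ somewhat with species and eye size, but the occupied layers should match, and the protocol is suitable as planned.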